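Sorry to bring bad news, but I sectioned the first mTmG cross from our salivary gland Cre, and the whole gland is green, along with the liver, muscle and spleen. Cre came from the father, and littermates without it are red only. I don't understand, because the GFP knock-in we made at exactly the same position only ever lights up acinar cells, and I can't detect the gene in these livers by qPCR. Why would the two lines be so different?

The likeliest explanation is that your gene is briefly expressed in the early embryo. The GFP knock-in shows where the gene is on now, whereas mTmG permanently marks every cell that ever made enough Cre, plus all its descendants. A short pulse anywhere from the first cleavages to around gastrulation could turn most of the mouse green and leave nothing for qPCR to find in adult liver, so both lines may be reporting faithfully.

The next possibility is that the Cre allele itself is misbehaving, through a retained selection cassette or an extra copy of the donor inserted elsewhere. Check both junctions and Cre copy number, then remove the cassette or breed away the extra insertion if you find one. Recombination in the father's germline is less likely, because if he carried the reporter, or delivered Cre protein in sperm, I'd expect some green Cre-negative pups too.

First, look up your gene in public mouse embryo RNA-seq, from oocyte through each cleavage stage and blastocyst to early post-implantation. Keep the stages separate, because a pulse can be over before the blastocyst or begin only at implantation. Early transcripts would support this explanation without proving it, and a clean pre-implantation profile wouldn't rule it out.

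At the bench, look at the red channel in your sections and run a PCR for the recombined reporter on liver. Uniform green with no red suggests very early recombination, while a patchwork suggests a later or weaker pulse. Run qPCR for Cre itself on that liver too, with a no-RT control, since ongoing expression without the native transcript would point to a faulty allele. Then cross Cre males to mTmG females and examine embryos at around E9.5. Widespread green at that stage, before the salivary glands form, confirms early activity. The reciprocal cross is worth setting up alongside, although it won't rescue true embryonic expression unless the locus has a parent-of-origin effect.

If the activity is embryonic, you can't rely on this line for gland-specific knockouts, so I'd hold off on those crosses. I would put CreERT2 at the same site and give tamoxifen to adults, testing several organs in the first reporter litter and keeping untreated controls to check leakiness. Importing Mist1-CreERT2 would be quicker if you can tolerate recombination in pancreatic acini and other secretory cells. For local deletion, retrograde ductal delivery of a Cre virus is another option, though it is patchier and less acinar-specific.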